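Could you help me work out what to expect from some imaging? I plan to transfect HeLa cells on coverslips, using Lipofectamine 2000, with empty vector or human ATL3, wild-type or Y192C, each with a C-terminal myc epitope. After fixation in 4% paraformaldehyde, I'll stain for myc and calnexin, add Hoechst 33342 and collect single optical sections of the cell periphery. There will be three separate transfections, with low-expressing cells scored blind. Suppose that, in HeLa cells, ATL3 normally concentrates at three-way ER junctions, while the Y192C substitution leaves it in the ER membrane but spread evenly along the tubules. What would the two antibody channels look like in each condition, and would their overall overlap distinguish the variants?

Calnexin marks the ER membrane generally, so in the thin cell periphery it will outline a polygonal network of tubules, with some sheets. Both ATL3 variants sit in that membrane, so nearly all specific myc signal will fall on calnexin-positive structures either way.

Could the tag alter where ATL3 goes? Myc is only about ten residues long and sits at the end of the cytosolic tail, leaving the GTPase domain and membrane hairpin intact. Both constructs carry it, so it is unlikely to create or erase the difference, and scoring low expressers limits spillover from saturated junctions.

The fraction of myc overlapping calnexin will therefore be high for both. Pearson's correlation may be somewhat higher for Y192C, because its intensity follows calnexin more closely, but that is an indirect readout. Measure myc intensity at junctions relative to adjoining tubules, divide by the same ratio for calnexin to allow for the extra membrane at branch points, and compare across your three transfections.

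Empty-vector cells should show the calnexin network with only background myc staining. Wild-type cells should show bright myc puncta at the network's three-way junctions, with faint tubules between them. Y192C cells should show continuous myc staining along the calnexin-positive tubules. Overall overlap will not reliably distinguish the variants, but the normalised junction ratio will, being well above one for wild-type and near one for Y192C.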